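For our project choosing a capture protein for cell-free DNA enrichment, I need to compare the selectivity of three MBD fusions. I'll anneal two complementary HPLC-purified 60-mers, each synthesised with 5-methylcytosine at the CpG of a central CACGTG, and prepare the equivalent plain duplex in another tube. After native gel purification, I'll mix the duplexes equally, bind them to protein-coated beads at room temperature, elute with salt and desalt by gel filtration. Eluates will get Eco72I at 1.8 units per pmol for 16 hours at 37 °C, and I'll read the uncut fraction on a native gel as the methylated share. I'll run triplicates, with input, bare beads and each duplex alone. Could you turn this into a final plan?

Your readout counts every surviving plain duplex as methylated, so it depends on essentially complete digestion. If an eluate is truly 99% methylated, a little survival matters modestly, but uneven digestion between eluates could reorder similar proteins.

The enzyme dose is less generous than it sounds. Assuming the usual unit definition on lambda DNA, which has three Eco72I sites, one unit cuts about 0.1 pmol of sites per hour. Your 1.8 units would therefore need around six hours at full activity for each pmol. Sixteen hours gives roughly threefold capacity on pure plain duplex, but only if the enzyme stays active overnight and cuts a short duplex equally well. It may suffice, though I would not assume so.

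The rest looks sound. CpG methylation blocks Eco72I, and your methylated duplex alone will verify that protection. Separately annealed 60-mers should not swap strands appreciably at these temperatures, so hemimethylated hybrids are unlikely. Gel purification removes uncuttable single strands, desalting deals with the elution salt, and bare beads reveal background binding. The roughly 30 bp products will separate easily from intact DNA.

Before using any beads, digest each duplex alone in desalted mock eluate with 1.8, 6 and 18 units per pmol for 16 hours, keeping glycerol below 5%. Adopt the lowest dose that cuts at least 98% of the plain duplex while leaving the methylated one intact. Then mix the purified duplexes equally, bind them to the three fusions in triplicate at room temperature, elute, desalt and digest at that dose alongside your input, bare-bead and single-duplex controls. Quantify the native gel, check that the input reads close to half uncut, and rank the fusions by the uncut-to-cut ratio in the eluate divided by the same ratio in the input.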